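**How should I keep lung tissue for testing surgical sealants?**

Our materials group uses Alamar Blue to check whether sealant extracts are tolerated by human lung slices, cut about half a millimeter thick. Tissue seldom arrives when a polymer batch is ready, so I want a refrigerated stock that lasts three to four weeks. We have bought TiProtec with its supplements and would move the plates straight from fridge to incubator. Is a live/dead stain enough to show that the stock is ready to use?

**Best answer:** Make up the TiProtec without its two iron chelators, deferoxamine and LK 614. They protect many cell types against cold, but lung slices stored for weeks and rewarmed in them can recover poorly. The penalty is negligible at two weeks, around twofold at three and around fivefold at four. You would have little signal left against which to detect harm from a sealant.

A live/dead stain will not warn you, because cells can keep their membranes after much of their metabolism has gone. Qualify the stock by function instead.

1. Give new slices a night in culture medium, then record that donor's fresh Alamar Blue signal.
2. Take 4 mm punches. For your first donors, randomly split punches from each slice between solution with and without chelators (100 µM deferoxamine and 20 µM LK 614, freshly added).
3. Refrigerate them at 4 °C in 500 µL containing 1% penicillin/streptomycin. Leave the liquid unchanged for the longest period you intend to use.
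4. Move them, in that liquid, to 37 °C for three hours.
5. Incubate three punches per condition with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12, alongside tissue-free blanks.
6. Work out 100 × (stored signal − blank) / (fresh signal − blank) for each donor, and let that percentage settle the formulation.

The split is worth doing because this advice rests on sparse evidence from tumor-adjacent tissue, and the mechanism is unknown. It may not carry over to thinner slices or diseased lung. If you also test sealants on blood vessels, keep the chelators for those, since their benefit there is established.

Finally, even chelator-free stock will be only about half as active after a month, so use it within 14 days whenever your polymer schedule allows.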